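Can a fair test be the same for everyone? Consider sensors built from aptamers, DNA strands that refold on binding a target. At one temperature a good aptamer may give no signal, probably because it is already folded, while a rival responds. Any fixed condition can favour the candidates it happens to suit.

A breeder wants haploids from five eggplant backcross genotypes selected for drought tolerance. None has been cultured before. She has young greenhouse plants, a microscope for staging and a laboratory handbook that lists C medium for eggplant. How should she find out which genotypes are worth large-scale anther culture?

Following the handbook would expose five different backgrounds to one environment, confusing suitability with potential. The medium acts here as temperature does for the sensors. A genotype making only callus on C would be written off, and extra anthers would be unlikely to save it.

There is no single dial to turn, however. The known alternative differs in salts, sugar, hormones and gel, and its success is unexplained. It contains 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite, and can draw embryos within a month from genotypes that give none on C. She should plate three sets of 15 vacuolate-stage anthers per genotype on each medium, record embryos apart from callus, and scale up each genotype on its better medium.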